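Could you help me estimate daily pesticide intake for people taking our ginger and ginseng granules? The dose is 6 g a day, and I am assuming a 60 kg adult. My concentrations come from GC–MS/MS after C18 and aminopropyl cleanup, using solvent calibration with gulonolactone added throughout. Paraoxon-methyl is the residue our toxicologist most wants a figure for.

Intake in mg/kg body weight per day is concentration in mg/kg × 0.006/60, but yours could come out about twofold low. Although oxons are expected to show enhancement, paraoxon-methyl and fenchlorphos oxon can be suppressed in herbal matrix. Gulonolactone, helpful for other pesticides, may contribute, though the mechanism is unproven.

First, compare triplicate pre-extraction spikes with solvent standards, with and without protectant, subtracting native residue. If recovery falls outside 70–120%, remeasure by protectant-free injection or standard addition, verified with a fresh spike. Until then, double your paraoxon-methyl intake and label it provisional.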